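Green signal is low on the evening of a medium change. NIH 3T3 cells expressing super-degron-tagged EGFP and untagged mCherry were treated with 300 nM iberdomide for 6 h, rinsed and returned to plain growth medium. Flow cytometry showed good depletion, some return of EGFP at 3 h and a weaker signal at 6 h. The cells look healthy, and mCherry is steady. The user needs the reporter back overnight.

Likely cause: The dose is too high for lasting recovery. A rise followed by a fall is expected after 100 nM to 1 μM, so do not discard the 6 h point or force a rising curve through it. Drug remaining in the cells is a possible but unconfirmed explanation.

Remedy: Repeat with 10 nM for 6 h. Wild-type mouse cereblon still removes nearly nine tenths of the reporter at this dose, and higher doses are barely faster. Extra washing is tempting, but a second wash at 2 h does not appear to help, and more intensive washing is untested.

Verification: Run 1, 3 and 30 nM alongside, with washed vehicle and continuous-drug controls. Collect cells before treatment, at washout, and 3, 6 and 24 h afterwards. Within the mCherry-positive gate, subtract background from the EGFP geometric mean, divide by the mCherry geometric mean, and normalize to vehicle. Accept the lowest dose that gives enough depletion and keeps both later values near or above the 3 h value. After 10 nM, a plateau around 70% of baseline is normal.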